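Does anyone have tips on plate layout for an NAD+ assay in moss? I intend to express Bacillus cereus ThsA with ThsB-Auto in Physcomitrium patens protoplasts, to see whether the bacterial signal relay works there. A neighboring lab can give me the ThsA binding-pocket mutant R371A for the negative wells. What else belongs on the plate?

Add R371A alone and wild-type ThsA alone. Overexpressed in eds1 Nicotiana benthamiana leaves, R371A depletes more NAD+ than unstimulated wild type and kills tissue without ThsB. Similar behavior would mask a working relay, so assume neither safety nor autoactivity in moss.

Compare the two in three independent transfections, and drop R371A if it lowers NAD+ further. Otherwise, call it signal-blind only after showing that it accumulates and ignores ThsB-Auto. Fill your negative wells with catalytically dead ThsA N112A plus ThsB-Auto, and wild-type ThsA plus inactive ThsB-Auto E85Q.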